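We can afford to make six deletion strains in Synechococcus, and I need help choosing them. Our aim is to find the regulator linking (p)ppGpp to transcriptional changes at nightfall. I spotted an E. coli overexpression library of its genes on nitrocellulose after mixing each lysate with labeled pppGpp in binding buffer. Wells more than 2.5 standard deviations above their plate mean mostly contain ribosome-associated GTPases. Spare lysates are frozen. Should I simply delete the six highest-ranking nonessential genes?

A list dominated by GTPases suggests that your ranking favors sites that accept both GTP and pppGpp. Those strong wells widen the plate distribution, and host proteins add background, so your regulator could be sitting below the cutoff. Testing only the current hits for specificity would never recover it.

Before making strains, rescreen the entire library with 100 µM unlabeled GTP, which should suppress shared binding and spare selective binding. First verify that it reduces signal from empty vector and a GTPase while leaving a known selective binder well separated. Otherwise, adjust the concentration.

Score the new plates on their own as Z = (fraction bound − plate mean)/plate standard deviation, without controls. Pool the genes exceeding 2.5 in either screen. Give particular attention to new or persistent hits, checking their raw fractions because reduced scatter also lifts Z. Vanishing hits remain possible targets that bind both nucleotides. Choose your six after measuring binding and competition with purified proteins.

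Support for this rescue is limited, and you may gain no candidates. Surviving 100 µM GTP also does not establish selectivity at the cell's millimolar levels.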